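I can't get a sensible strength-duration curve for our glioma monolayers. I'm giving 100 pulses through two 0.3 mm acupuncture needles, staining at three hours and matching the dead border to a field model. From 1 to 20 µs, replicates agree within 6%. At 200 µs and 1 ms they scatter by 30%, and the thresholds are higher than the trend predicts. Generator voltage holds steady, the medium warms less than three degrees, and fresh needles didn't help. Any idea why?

I suspect electrolysis bubbles. Pulses of about 100 µs or longer can coat a thin cathode with insulating gas, distorting the field erratically despite steady generator voltage. Your model reads smaller kill zones as higher thresholds.

Record current through a 1 ms train while filming the needles, and compare with 20 µs. Falling or jumpy current that recovers after you dislodge the bubbles would confirm it. A repeatable sag without bubble buildup suggests electrode polarisation instead.

Widen the cathode to lower its surface field: try 1.2 mm with a 0.5 mm anode, 2.2 mm between centres. Update the model and repeat, measuring at the anode. Results vary between labs, so check that your strongest train stays free of bubbles.

If gas remains, try a low-conductivity isotonic buffer or 10 to 20 pulses. Clear the needles between wells. These changes can shift thresholds, so use one protocol across all durations. If scatter persists, use parallel plates and a voltage series, and meanwhile fit only 1 to 20 µs.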